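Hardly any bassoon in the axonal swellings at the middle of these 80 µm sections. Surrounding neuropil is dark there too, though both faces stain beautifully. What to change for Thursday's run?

This looks like poor antibody penetration, since the central neuropil is dark too. A bright far face in the same stack rules out imaging depth. For Thursday:

1. Cut at 30 to 40 µm if you have tissue left, which is the surest fix.
2. For existing sections, stain free floating with 0.5% Triton throughout blocking and antibody steps.
3. Give the primary 72 hours at 4°C with agitation and the secondary overnight. Use generous volumes and try double the primary on one section, because abundant bassoon soaks up antibody near the surface.

Before counting, check that neuropil puncta density holds steady through the stack. If it still dips, score only the evenly stained depths, using the same limits across animals. Treat the current central swellings as unscorable.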